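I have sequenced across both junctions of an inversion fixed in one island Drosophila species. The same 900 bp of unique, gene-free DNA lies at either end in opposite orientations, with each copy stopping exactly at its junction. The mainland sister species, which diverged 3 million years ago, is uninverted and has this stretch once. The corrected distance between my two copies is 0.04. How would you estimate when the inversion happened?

Copies made during repair of staggered breaks start out identical, so their divergence times the inversion. That reasoning fails when an inversion separates older tandem duplicates, typically leaving two complete genes. Your short, gene-free segment ending at the junctions points to break repair, so use the ordinary clock.

Divide the distance by twice the per-lineage neutral rate of 0.011 per site per million years: 0.04/0.022 gives about 1.8 million years. This fits within the 3 million years since the island lineage separated. Report it as the inversion's age, with sampling and rate uncertainty.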